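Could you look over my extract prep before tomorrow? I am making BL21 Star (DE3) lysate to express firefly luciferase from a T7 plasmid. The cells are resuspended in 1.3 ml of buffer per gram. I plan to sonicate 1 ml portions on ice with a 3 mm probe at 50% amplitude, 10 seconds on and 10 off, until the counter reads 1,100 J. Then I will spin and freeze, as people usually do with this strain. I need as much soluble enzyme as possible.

Change either the energy or the finishing step. Your dose, joules divided by suspension volume, is 1,100 J/ml. With your setup, about 270 J/ml is low, 540 is optimal, and 1,070 is excessive. Freezing BL21 Star extract directly works well near the optimum. At twice that energy, the extract loses activity, and a warm incubation called run-off helps recover it, even for T7 expression.

1. Stop at about 540 J per portion if you can.
2. Add DTT to 3 mM and spin at 12,000 × g for 10 minutes at 4°C.
3. For portions given 540 J, aliquot and flash-freeze the supernatant directly.
4. For any given 1,100 J, hold the supernatant at 37°C for one hour, repeat the spin, and flash-freeze the new supernatant.

I prefer the lower dose because recovery may be incomplete. The evidence for how much comes back is thin, so check it before settling on a permanent protocol.

To do that, prepare extracts at 270, 540, and 1,070 J/ml from both exponential and stationary cultures. Split each after clarification and give only one half run-off, making twelve extracts. If you compared the treatments only at the best energy, you would miss that the better choice can reverse at a higher one.

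Run triplicate reactions at 30°C for 20 hours and measure soluble luciferase itself, since GFP may rank the extracts differently. For each energy and harvest, divide the yield with run-off by the yield without it. Expect a ratio above one at the highest dose. Use ANOVA to test the interaction between energy and run-off, then confirm your preferred combination with a fresh culture. If you later change the probe or portion size, find the optimal energy again.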